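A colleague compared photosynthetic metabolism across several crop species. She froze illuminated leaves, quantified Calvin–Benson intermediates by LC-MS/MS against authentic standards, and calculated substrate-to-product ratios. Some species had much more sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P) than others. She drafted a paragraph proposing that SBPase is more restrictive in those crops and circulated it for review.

As drafted, the paragraph could blame SBPase for material that takes no part in photosynthesis. Much of the SBP signal in cassava and maize fails to label in ¹³CO₂, enough to inflate the ratio roughly twofold to sixfold. It may be a separate pool, or another compound with the same retention, mass and fragments. Calibration would count either as ordinary SBP. Arabidopsis and tobacco have not shown this behaviour, so the bias could itself create a species difference.

She should give each crop ¹³CO₂ at ambient concentration, keeping growth light and temperature, and freeze-clamp unshaded leaves from ten seconds to sixty minutes. After correcting for natural abundance, she should read the wholly unlabelled fraction, m₀, at the plateau. Where SBP labels like the other intermediates, its total stands. Where it levels off well below S7P, she should multiply each amount by its own 1 − m₀ and present both ratios. This estimate assumes that only the active pool labels, and does so completely.

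Meanwhile, the draft should keep only those species differences that persist without SBP.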